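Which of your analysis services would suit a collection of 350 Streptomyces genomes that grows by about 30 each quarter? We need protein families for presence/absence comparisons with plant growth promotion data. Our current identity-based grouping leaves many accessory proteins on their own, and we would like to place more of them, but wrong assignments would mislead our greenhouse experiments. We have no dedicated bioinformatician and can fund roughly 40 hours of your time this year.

The best fit is a one-off build of protein families with conservative profile matching, plus a scripted quarterly update. We would keep your well-supported groups as cores, build a profile HMM for each accessory family and search the unplaced proteins against them. We would start with an E-value below 1e-10, 80% coverage of both protein and profile, and a clear lead over the next family, then check error rates on withheld members. Uncertain matches would be reported separately.

As a rough budget, allow 8 hours for quality checks and consistent annotation with Bakta, 14 for building and validating families, 8 for trait associations, 4 for handover and 6 for updates. Computing time is additional. You would receive a presence/absence table with stable family identifiers and a candidate shortlist adjusted for strain relatedness, since shared ancestry readily produces false associations.

Panaroo would be the better choice within a set of very closely related strains. OrthoFinder is better if separating orthologues from paralogues is essential, but it is heavy at this scale. If you suspect specialised metabolites, we would move some hours to antiSMASH and BiG-SCAPE, because large modular biosynthetic enzymes group poorly as single proteins.

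To start, send us the assemblies, current groups and replicate-level plant data. Before any greenhouse trial, have key absences checked against the genome DNA, as assembly gaps and missed gene calls can mimic gene loss.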